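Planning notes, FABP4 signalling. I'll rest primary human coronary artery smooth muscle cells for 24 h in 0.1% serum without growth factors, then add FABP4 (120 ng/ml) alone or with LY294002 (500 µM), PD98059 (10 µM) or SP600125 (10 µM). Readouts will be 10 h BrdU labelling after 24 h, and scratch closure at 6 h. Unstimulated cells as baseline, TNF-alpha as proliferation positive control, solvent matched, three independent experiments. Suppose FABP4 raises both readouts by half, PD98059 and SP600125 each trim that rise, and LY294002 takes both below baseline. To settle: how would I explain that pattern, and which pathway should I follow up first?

The pattern would suggest that MEK/ERK and JNK contribute to the response, while the LY294002 result would be uninterpretable. I would follow up ERK first, with JNK alongside, since SP600125 is the less selective inhibitor.

LY294002 is normally used at about 10 to 20 µM, so 500 µM is roughly 25 to 50 times too high. At that level it also inhibits mTOR, CK2 and DNA-PK, may precipitate, and is likely to injure serum-starved cells. Sick or detaching cells would neither incorporate BrdU nor close a scratch, whatever pathway FABP4 uses. Falling below baseline fits that explanation, although loss of basal PI3K activity could also contribute. Matched solvent and TNF-alpha cannot distinguish these. The other two inhibitors are at conventional doses, and FABP4 itself is evidently stimulating the cells.

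Before ranking PI3K, I will titrate LY294002 from 1 to 20 µM, run each inhibitor without FABP4, and measure viability and cell counts at both endpoints. I will also check whether FABP4 raises phosphorylation of ERK, c-Jun and Akt.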